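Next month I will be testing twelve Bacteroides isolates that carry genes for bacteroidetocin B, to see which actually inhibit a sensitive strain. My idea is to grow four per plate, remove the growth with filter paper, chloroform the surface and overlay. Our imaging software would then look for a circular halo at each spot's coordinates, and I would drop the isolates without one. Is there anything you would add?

Before you drop or accept any isolate from a plate with irregular clearing, retest it alone beside a producer-free plate handled in exactly the same way. Bacteroidetocin B producers often give streaks and patches in this assay, sometimes distant from the spot. Software that looks for circles at fixed coordinates can miss them or attribute them to the wrong isolate.

Since all twelve carry the genes, I would save a round and separate them from the outset. Prepare two plates per isolate, mark the footprints, and blot, chloroform and overlay them together with the control. Examine each lawn by eye, right out to the rim. Record only whether it is inhibited, because the area of a streak does not measure potency.

A broken control lawn means you should fix the procedure and repeat. With a continuous control lawn, list isolates that clear nothing as having no detected activity, and keep every isolate that clears both of its plates, whether in neat zones or scattered patches.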